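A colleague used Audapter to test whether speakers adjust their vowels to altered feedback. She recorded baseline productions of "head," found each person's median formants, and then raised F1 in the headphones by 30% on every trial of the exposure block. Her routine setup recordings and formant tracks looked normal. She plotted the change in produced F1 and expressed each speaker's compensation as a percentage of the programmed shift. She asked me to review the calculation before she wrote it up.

Her calculation is appropriate. The question I considered was whether the programmed shift is a fair description of what people heard.

That assumption becomes unsafe when software is asked to pull each utterance toward the speaker's median. Natural deviations are small, and errors in formant estimation and filtering can make up much of what is left after the attempted cancellation. In such experiments, the gain has to be chosen by re-measuring headphone audio and comparing heard with produced distance from the median.

She applied the same large shift to every exposure trial. For an F1 of 600 Hz, it adds 180 Hz, and ordinary processing errors are minor beside that. Her medians serve only as the reference for measuring change, and none of her conclusions depends on removing natural variation.

I told her to keep the usual formula, compensation = −100 × (exposure F1 − baseline F1) / (0.30 × baseline F1). Her routine checks suit this design, and she can write up the result without rescaling the shift or running another pilot.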